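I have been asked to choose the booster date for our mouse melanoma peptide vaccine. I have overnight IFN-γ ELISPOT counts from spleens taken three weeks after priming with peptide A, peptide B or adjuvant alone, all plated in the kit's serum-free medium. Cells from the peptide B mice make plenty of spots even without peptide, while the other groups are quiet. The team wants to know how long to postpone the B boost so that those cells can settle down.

Those "unstimulated" cells spent the night in a proprietary medium, which may contain proteins. Peptide B could have primed cells that respond to an ingredient, so the quiet groups don't clear the medium. I can't justify a delay until I know where the spots come from.

I'll thaw cells from every mouse and split them between kit medium and base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. The RPMI gets no serum, albumin or substitute. Repeating the kit condition keeps freezing from explaining any difference. In each medium, I'll culture 400,000 cells per well for up to 24 hours with no peptide, irrelevant peptide or matching peptide at 20 µg/mL.

If background returns only in kit medium and the matching-minus-no-peptide response survives in RPMI, the argument for postponing disappears, and I'll use RPMI for every group. If both signals vanish, I'll check viability and a positive control. Background in both media would make lingering activation more plausible, though still unproven.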